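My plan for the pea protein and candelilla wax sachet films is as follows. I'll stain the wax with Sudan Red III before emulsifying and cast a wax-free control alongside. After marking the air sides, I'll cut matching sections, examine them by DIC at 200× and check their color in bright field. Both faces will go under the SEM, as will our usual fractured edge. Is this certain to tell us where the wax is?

Keep every step. This optical procedure shows three layers in such films where fracture SEM shows none, although it cannot guarantee what each layer contains. Some wax probably collects at the air side, while the lowest band could be wax-rich or settled protein carrying wax. Surface texture alone won't identify it.

Take most care over even section thickness, because your interpretation rests on color. Bands no redder than the core, especially if the control has them, suggest protein or an edge effect. Go ahead, and report probable enrichment at any face with a redder band.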